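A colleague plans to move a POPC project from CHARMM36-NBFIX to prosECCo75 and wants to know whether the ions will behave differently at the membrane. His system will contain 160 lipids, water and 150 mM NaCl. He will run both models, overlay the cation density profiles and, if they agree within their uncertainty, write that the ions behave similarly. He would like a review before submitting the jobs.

The plan is sound. The known trouble with such an overlay concerns calcium. On POPC, these two force fields give similar Ca²⁺ profiles while NBFIX binds far fewer ions, and the difference shows up in direct contact counts and in the response of the headgroup order parameters. A calcium project would need to count ions within 0.325 nm of phosphate or carbonyl oxygens.

His only cation is sodium. For Na⁺ on POPC, the profiles differ little between the models, and so do the order parameter responses. The measurement that exposes the calcium discrepancy thus agrees with the overlay here, and he can proceed in the ordinary way.

1. Build both systems with the same numbers of lipids, waters and ions, and run them at the same temperature and pressure, using the settings appropriate to each force field.
2. Discard the initial period in which the area per lipid and the ion distribution are still settling.
3. Centre the membrane in every remaining frame, so that its drift does not broaden the peaks.
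4. Calculate the sodium number density along the normal with the same bin width in both runs, and average the two leaflets. Include the phosphorus profile as a landmark.
5. Read the concentration from the plateau far from the bilayer, and confirm that the two runs are being compared at about the same value.
6. Divide each trajectory into long blocks to obtain uncertainty bands, then compare peak positions, peak heights and the decay into the water.

If the curves agree, his proposed sentence is justified, worded as a statement about sodium on POPC in these two models. He should submit the jobs as planned and use the overlay as his evidence.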